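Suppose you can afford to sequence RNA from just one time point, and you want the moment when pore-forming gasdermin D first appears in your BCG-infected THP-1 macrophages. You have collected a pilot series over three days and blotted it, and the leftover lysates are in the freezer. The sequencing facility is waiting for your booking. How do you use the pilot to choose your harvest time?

Pick the earliest 30 kDa signal, and you may spend your budget on the wrong day. These infected cells can make two fragments of nearly that size. Two different antibodies will light up both, yet only the top one matches the pore former. That picture rests on little evidence, so check it yourselves.

Give fresh THP-1 macrophages four hours of LPS at 100 ng/mL, then thirty minutes of nigericin at 20 µM. Rerun your series with that lysate on one well-resolved gel. Plot only the band migrating alongside the control fragment, normalized to actin, and harvest when it first rises above uninfected levels.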